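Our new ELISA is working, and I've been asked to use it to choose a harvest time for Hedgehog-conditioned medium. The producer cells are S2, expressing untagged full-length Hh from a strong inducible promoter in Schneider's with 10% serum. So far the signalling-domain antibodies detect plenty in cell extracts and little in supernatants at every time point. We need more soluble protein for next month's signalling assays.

Serum is the only sterol source for these heavily expressing cells. Hh needs cholesterol to cleave itself, so my ELISA may be counting trapped precursor, and harvesting later might achieve little.

I'll add water-dispersible cholesterol at the supplier's 1× strength five days ahead of induction and keep it present until harvest. Against untreated and carrier-only flasks, I'll look for more secreted Hh and a blot shift from roughly 45 to 20 kDa. The evidence comes from luciferase fusions, so I must confirm the gain for untagged protein.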